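A control that moves the outcome in the same direction as the treatment conceals part of the treatment's effect.

Fly researchers silence neurons with tetanus toxin and use a disabled version as the control. Yet the disabled protein can itself weaken larval attraction to pheromones, possibly through indirect toxicity. Measured against those larvae, the total loss of attraction looks too small.

Researchers studying RNA splicing compare test sequences with a supposedly neutral insert. If that insert contains an overlooked signal that suppresses a splice site, real suppressors appear to do nothing, and inactive sequences appear to enhance splicing.

In each case, the reference's own activity is silently subtracted.

Exercise.

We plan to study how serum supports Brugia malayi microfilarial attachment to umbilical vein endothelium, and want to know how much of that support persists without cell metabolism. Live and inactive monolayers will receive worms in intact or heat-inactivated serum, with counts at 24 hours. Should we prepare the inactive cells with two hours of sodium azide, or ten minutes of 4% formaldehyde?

Solution. Either choice makes a treated sample the reference, so any binding added by the treatment will be mistaken for ordinary background. The inactive monolayer corresponds to the disabled toxin or neutral insert. If it becomes stickier, we will overstate passive attachment, overlook any contribution from living cells, and study serum on an unnatural surface.

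Analogy cannot tell us which chemical does this. It is a particular fact that aldehyde fixation can increase attachment at least tenfold, possibly by altering binding sites, whereas azide appears to leave it near live levels. Results differ among laboratories, so compare both with live cells in a pilot.

Choose azide, and regard fixation as a separate surface treatment. Titrate to the lowest dose that inactivates the cells but leaves them confluent, treat for two hours at 37°C, and wash five times with warm PBS. Match each serum condition across arms. Because inhibition can reverse, measure metabolism and coverage after washing and at 24 hours, and check worm motility for signs of carryover.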